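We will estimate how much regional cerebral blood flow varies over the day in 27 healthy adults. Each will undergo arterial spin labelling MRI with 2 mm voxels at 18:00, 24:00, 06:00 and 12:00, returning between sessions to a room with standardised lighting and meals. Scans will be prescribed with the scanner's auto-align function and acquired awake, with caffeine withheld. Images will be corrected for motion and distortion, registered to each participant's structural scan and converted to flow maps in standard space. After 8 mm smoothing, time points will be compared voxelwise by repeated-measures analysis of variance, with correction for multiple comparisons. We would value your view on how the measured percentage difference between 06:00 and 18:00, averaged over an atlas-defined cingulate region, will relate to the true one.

The measured percentage difference should approximate the true one. Each participant serves as their own control, so stable scaling errors in arterial spin labelling cancel in the ratio, and averaging across a region and 27 people greatly reduces the noise of 2 mm voxels. Using an atlas region also avoids the inflation that comes from selecting the most significant voxels.

The main thing that could undo this is the 8 mm smoothing, which mixes cingulate signal with that of its surroundings. Serious underestimation would require the change to be confined to a patch about the size of the kernel, or neighbouring tissue to change in the opposite direction. However, the cingulate extends for several centimetres, and daily influences on flow are unlikely to stop at its borders. Adjacent cerebrospinal fluid and white matter contribute little perfusion signal, so they lower absolute flow at both times while affecting the percentage much less.

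The straightforward reading therefore holds. Expect the right direction and roughly the right size, with modest attenuation if the cingulate changes more than neighbouring cortex.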